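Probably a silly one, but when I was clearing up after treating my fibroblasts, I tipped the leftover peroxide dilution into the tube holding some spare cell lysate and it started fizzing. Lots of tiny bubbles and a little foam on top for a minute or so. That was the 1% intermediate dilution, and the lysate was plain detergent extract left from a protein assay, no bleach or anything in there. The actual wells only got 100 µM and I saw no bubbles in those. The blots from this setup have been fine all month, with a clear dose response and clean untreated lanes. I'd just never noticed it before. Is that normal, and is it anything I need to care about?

Yes, that's normal, and there's nothing to fix. Catalase from the cells was breaking the peroxide down into water and oxygen. It stays active in mild detergent extracts and works very quickly, and the detergent and protein trapped the oxygen as foam. The fizzing stopped as the peroxide ran out or the enzyme became inactivated.

You saw nothing in the wells because of the difference in concentration. A 1% solution is roughly 300 mM, about 3,000 times your treatment dose, and each milliliter can release a little over 3 mL of oxygen. At 100 µM, the same volume yields only about a microliter, which simply stays dissolved. With a clear dose response and clean untreated lanes all month, you have good evidence that the treatment is working as intended.

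Just discard that tube of lysate by your usual waste route, since its proteins will have been oxidized, and avoid tightly capping peroxide mixed with biological waste while it is still giving off gas. Otherwise, carry on as you have been.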